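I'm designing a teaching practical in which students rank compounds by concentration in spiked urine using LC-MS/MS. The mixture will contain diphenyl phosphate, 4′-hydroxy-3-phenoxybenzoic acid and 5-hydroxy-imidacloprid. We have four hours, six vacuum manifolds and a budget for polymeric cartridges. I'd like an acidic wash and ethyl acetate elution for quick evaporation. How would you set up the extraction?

Best answer: You're comparing unlike things after a cleanup, and uneven survival can reshuffle their order. In bacterial sequencing, some species yield mostly reads from a relative of the intended gene, so filtering those out demotes them in the community profile.

Your cartridge could likewise make students rank the most abundant compound last.

With those solvents, Oasis HLB gives roughly 10% of the phenolic acid and also does poorly with diphenyl phosphate. Bond Elut Plexa is much better for both, but loses most of the polar neutral 5-hydroxy-imidacloprid.

Try both beforehand, running blanks and comparing three aliquots spiked before extraction with three spiked after. If neither serves all three compounds, test a methanolic eluent or add labeled analogs of the poorly recovered ones before extraction. Pick the class's spike concentrations last, allowing for recovery and ion suppression.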